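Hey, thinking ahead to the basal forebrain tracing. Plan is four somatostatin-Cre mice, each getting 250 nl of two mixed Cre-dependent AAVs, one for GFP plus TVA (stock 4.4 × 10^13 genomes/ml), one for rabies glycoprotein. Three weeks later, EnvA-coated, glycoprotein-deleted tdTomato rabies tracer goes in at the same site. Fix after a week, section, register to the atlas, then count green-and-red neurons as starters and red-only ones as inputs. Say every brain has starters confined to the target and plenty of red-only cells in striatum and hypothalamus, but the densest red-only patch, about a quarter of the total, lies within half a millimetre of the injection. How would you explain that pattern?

Your counting rule assumes that any cell the tracer can enter directly will also be green. GFP and TVA come from the same vector, but their detection thresholds are very different. Seeing GFP takes a lot of protein, whereas a trace of TVA admits EnvA-coated virus, which then makes abundant tdTomato.

Cre-dependent AAVs leak slightly, through recombination during production and low expression from the inverted cassette. Assuming an equal mix, you are injecting roughly 5 × 10^9 TVA genomes, so even rare leak could make many Cre-negative neurons infectable without turning them green. They would sit just where your patch is, where both injections overlap. Agreement across four brains won't help, because all share this error.

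Real local inputs are also expected in basal forebrain and would have the same distribution. However, direct infection needs to label only a small fraction of nearby neurons to rival them, which is quite plausible at this titre. The distant cells are much safer, since leaked glycoprotein is rarely enough to support spread.

I would explain the patch as probably containing substantial direct infection through leaky TVA, mixed with true local inputs in a proportion these brains cannot reveal. The striatal and hypothalamic cells well outside it are probably real inputs. Run the identical protocol in Cre-negative littermates, and in somatostatin-Cre mice without the glycoprotein AAV, where red-only cells cannot reflect synaptic spread. Until then, exclude that zone from both your input counts and your percentage denominator. If local connectivity matters, titrate down the TVA vector until those controls are nearly clean.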